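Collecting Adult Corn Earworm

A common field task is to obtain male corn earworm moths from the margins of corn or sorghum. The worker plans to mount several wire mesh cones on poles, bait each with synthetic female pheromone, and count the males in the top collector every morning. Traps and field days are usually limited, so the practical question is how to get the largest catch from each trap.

Although the moths are nocturnal, they use vision in finding a trap, and attention to the lure alone overlooks this. At North Carolina corn and sorghum edges, cones wrapped in white cheesecloth outcatch bare ones. The factor can be about 1.4, 1.8 or five, for reasons not yet understood, so the highest should never be assumed. The benefit remains unconfirmed for other regions, other crops, sparse populations and lone traps.

Wrap both cone and collector, because wrapping only the collector offers no clear advantage. Use white or yellow cheesecloth that has been dyed, fixed and washed without detergent. Where wrapping is impractical, a white plastic top can roughly double a wire cone's catch. Do not assume that spray thresholds for bare traps apply to wrapped ones.

Before converting, place white, yellow and bare cones 20 m apart in two or more blocks. Rotate them nightly for six nights, exchange lures among traps, and express each type's catch as a share of that night's total. Adopt a wrap that leads bare wire consistently, and retain bare wire if neither does.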